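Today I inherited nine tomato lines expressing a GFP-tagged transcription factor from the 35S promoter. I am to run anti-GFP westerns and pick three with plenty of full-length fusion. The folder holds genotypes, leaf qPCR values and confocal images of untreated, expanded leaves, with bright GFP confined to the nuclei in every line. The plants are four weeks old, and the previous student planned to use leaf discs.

My first decision is what to grind. Leaves can mislead when a regulator is transcribed there but degraded so quickly that it only builds up in other organs. In that case I would harvest wherever the native gene is most active and follow up blank leaves by giving living protoplasts MG132.

But these images come from expanded leaves of the stable plants themselves, with no inhibitor, and the nuclei are bright. The fusion already accumulates in the tissue I mean to sample, so leaf discs will do.

I will punch the same leaf position on each plant, freeze the discs at once and extract in SDS buffer, which releases nuclear proteins. I will load equal total protein, include a wild-type lane and stain the membrane to check transfer. Then I will compare unsaturated bands at the factor's mass plus about 27 kDa for GFP, leaving smaller fragments out of the score. I will keep three lines with strong, intact bands. Whether the fusion is active is a separate question, which I can address by mutant complementation.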